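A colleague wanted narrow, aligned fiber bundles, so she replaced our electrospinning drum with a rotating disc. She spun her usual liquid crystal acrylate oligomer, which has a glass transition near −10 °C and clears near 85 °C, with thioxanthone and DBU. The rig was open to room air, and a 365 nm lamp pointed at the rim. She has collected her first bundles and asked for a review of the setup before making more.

Aim an infrared lamp at the rim and bring it to roughly 50 °C. A room-temperature disc looks safer for preserving order, yet on any collector this oligomer keeps flowing until it gels. Moderate heat seems to shorten that wait enough to outweigh the extra mobility, which can leave sharper, better oriented fibers. Support for this is thin, and the best temperature is unknown. She should therefore rinse bundles made with and without heat in dichloromethane, then inspect their outlines by electron microscopy and their birefringence between crossed polarizers.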